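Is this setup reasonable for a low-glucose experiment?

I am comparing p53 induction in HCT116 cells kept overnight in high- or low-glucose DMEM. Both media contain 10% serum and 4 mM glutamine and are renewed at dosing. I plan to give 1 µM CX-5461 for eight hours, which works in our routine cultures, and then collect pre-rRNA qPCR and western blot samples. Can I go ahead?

Both of your media supply 4 mM glutamine, renewed when the drug goes in, so go ahead with 1 µM. That dose becomes unreliable when glutamine is scarce. It can then leave pre-rRNA and p53 unchanged despite continuing uL5/uL18 synthesis, and roughly 10 µM may be needed to recover the responses. Restricting glucose alone is not known to cause this resistance, so you have no reason to escalate. Treat for eight hours as planned, include a vehicle control at each glucose level, and report both measurements relative to the matching control.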